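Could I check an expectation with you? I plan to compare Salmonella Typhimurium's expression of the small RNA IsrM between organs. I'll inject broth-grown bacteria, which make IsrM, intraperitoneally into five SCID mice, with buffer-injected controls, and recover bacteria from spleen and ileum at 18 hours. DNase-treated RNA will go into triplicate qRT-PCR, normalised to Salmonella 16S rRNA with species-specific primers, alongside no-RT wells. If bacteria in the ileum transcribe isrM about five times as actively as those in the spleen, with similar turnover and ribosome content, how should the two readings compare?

Let's ride along with a bacterium. It leaves the broth carrying IsrM and lands in the peritoneum, where it soon meets phagocytes, which SCID mice still have. It then reaches an organ and spends many hours adjusting its transcription to local acidity, nutrients and host defences.

Could the IsrM we measure still be its original supply? Bacterial small RNAs typically have half-lives of minutes to tens of minutes. Even if we allow a generous two hours, 18 hours gives nine halvings, leaving about 0.2% before any dilution by division. For leftovers to flatten our comparison, IsrM would need to be exceptionally stable, or its production in the mouse almost nil. Neither is likely, so we should be reading RNA made in the host.

Our bacterium's next upheaval is harvest. If it sits alive in warm buffer during a long separation, the same rapid turnover lets it replace its organ-specific RNA with a response to our bench. That needs many minutes of active metabolism, and nothing in the plan requires such a wait. Ordinary prompt chilling and RNA stabilisation should preserve the difference.

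At lysis, then, each cell's IsrM level reflects synthesis divided by turnover. We have supposed similar turnover, so five times the transcription gives about five times the RNA. Similar ribosome content makes 16S a fair denominator, and it corrects for the ileum probably yielding fewer bacteria after intraperitoneal injection, provided the signal is in the quantifiable range.

We should expect normalised IsrM to read about fivefold higher in ileum than in spleen. With efficient amplification, the IsrM-minus-16S Ct difference will be about 2.3 cycles smaller in the ileum.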